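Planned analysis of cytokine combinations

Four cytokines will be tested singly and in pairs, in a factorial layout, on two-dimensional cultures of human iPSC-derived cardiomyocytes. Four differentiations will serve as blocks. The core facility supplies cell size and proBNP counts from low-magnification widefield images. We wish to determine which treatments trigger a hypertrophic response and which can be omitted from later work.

Transcripts will decide the outcome for all ten treatments, because size and proBNP counts can remain flat in these cells despite severalfold gene induction.

We will quantify NPPA and NPPB by qPCR at 24 hours, calculating 2^−ΔΔCq against two reference genes and each block's vehicle. Endothelin-1 (100 nM) and bryostatin-1 (10 nM) must both raise expression, although neither has to enlarge cells. Omitting a treatment requires both genes' confidence intervals, calculated across blocks, to lie wholly beneath a threshold based on vehicle variation. Unresolved treatments will be rerun.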